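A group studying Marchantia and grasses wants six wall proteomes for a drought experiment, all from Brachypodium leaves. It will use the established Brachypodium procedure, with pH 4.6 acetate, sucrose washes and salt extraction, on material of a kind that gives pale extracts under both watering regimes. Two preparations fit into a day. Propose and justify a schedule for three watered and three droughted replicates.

Model answer: Grinding phenolic-containing tissue in acid raises the question of whether time is needed for buffer development. Where phenolics oxidize faster than the medium can counteract, their products attach to proteins and hamper analysis. Mature Marchantia darkens badly even with DTT, probably owing to wall phenolics and oxidases. Because gel filtration leaves that color behind in the sample, it needs 10 mM TCEP, an acid-active reductant, with 20 mM DTT and polyvinylpolypyrrolidone before grinding.

Such damage requires substantial oxidation, however, and these leaves extract cleanly under both treatments. Brachypodium's similar total phenolic content does not make it behave like Marchantia. Process one watered and one droughted replicate on each of three days, in random order, using the established buffer without added TCEP.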